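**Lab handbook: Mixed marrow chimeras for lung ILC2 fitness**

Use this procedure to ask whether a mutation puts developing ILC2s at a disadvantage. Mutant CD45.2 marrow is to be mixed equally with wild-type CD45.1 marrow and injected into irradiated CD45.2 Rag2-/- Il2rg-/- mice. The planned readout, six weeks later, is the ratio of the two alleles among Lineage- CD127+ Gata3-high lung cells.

1. **Keep about three irradiated hosts without marrow, using a dose they survive in all groups.** Some mice of this strain have a few Gata3-high, ST2- CD25- lung cells of their own. These would score as mutant and could conceal a developmental block.
2. **Measure that background here, because reports from different labs disagree.** Stain these hosts and a wild-type lung for viability, both CD45 alleles, Lineage, CD127, Gata3, RORγt, ST2 and CD25. Use fluorescence-minus-one controls and recipient-sized acquisitions. Background is negligible if only wild type fills the gate.
3. **If host cells appear and lack ST2 and CD25, require both on Gata3-high RORγt- cells of each allele.** This gives a usable, though unvalidated, count of mature donor ILC2s.
4. **Record cells missing either marker as unresolved.** The mutation itself might reduce these receptors.
5. **Include a wild-type CD45.1 plus wild-type CD45.2 group.** Either allele can be favoured, depending on conditioning and timing.
6. **Genotype sorted CD45.2 cells when markers cannot settle origin.** This applies if hosts express the markers, counts approach background, or unresolved cells affect the conclusion.

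Report a fitness defect when the mutant's donor-derived share falls below the CD45.2 share in the wild-type mixture.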